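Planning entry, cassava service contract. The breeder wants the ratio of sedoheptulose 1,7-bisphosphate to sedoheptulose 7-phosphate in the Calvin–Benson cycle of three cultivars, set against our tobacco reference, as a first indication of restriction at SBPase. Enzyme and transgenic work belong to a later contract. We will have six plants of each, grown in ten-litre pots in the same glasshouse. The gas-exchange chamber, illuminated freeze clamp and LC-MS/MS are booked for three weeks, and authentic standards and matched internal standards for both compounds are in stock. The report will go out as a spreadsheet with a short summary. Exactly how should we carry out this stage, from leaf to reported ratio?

Both compounds turn over within seconds, so shading before the quench would alter their ratio. The illuminated clamp deals with this, provided photosynthesis is steady and the tissue stays frozen. Cassava's latex and phenolics could affect recovery and ionisation, but matched internal standards added with a cold, denaturing extractant cover those losses. Pot restriction should be slight in young plants, and interleaving the genotypes removes time-of-day bias.

The harder step is from the extract to the cycle. LC-MS/MS measures everything in the leaf, whereas the breeder wants the pools carrying photosynthetic carbon. Any SBP or S7P held in another compartment or in non-photosynthetic cells is chemically identical, and nothing given establishes that cassava and tobacco hold the same share there. If half of cassava's SBP were inactive, its ratio would double and mimic restriction at SBPase. Neither standards nor replication would reveal this, and no enzyme assay in this contract would contradict it.

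Subtracting a darkened sample would not settle the matter, because darkness inactivates SBPase and changes the pools themselves. Labelling with ¹³CO₂ does separate them, since cycling molecules acquire label within minutes while inactive ones remain wholly unlabelled. It needs labelled gas and extra mass transitions, but uses the same 24 plants and booked instruments. Unspiked portions prevent the internal standards from overlapping the leaf's labelled forms.

Bring young, fully expanded leaves to steady photosynthesis under identical conditions, interleaving genotypes. Supply ¹³CO₂ at unchanged concentration for twenty minutes, clamp illuminated, and extract in cold chloroform–methanol. Quantify all isotopologues using spiked and unspiked portions. Report each plant's labelled SBP to labelled S7P ratio beside its total ratio, with cultivar confidence intervals against tobacco. Inactive pools are an unproven risk, but could reverse the conclusion.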